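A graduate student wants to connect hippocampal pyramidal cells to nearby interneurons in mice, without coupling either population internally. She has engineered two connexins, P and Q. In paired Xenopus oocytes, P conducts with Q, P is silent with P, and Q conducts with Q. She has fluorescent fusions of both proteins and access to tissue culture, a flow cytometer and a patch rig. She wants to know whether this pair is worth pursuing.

**Question 1. Do her recordings justify abandoning Q?**

No. An engineered connexin can form junctions with itself in oocytes while showing no detectable self-coupling in mammalian cells or animals. Abandoning Q now could waste a usable protein. The mismatch is documented for only one variant, with no established cause, so she must test Q in mammalian cells and let that result decide. Her oocyte recordings remain useful for gating and rectification.

**Question 2. What should she measure next?**

She should transfect separate HEK293FT populations with green or far-red fusions and plate them together, testing each protein against itself, its partner, Cx36 and Cx43. Cells take up their neighbour's label when they internalize docked junctions. After excluding doublets, the flow score is 100 × dual-labelled cells / transfected cells. She needs about six replicates per pairing and her own incompatible controls. Roughly 1–3% suggests incompatibility, and 12–25% suggests docking. Imaging should confirm membrane delivery, because failed trafficking also scores low.

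Next she should dual-patch cells lacking Cx43 and Cx45, whose native currents would otherwise hide a leak. Starting with about ten pairs per condition, she holds at −45 mV and steps one cell from −160 to +70 mV. She compares junctional current at the largest voltage difference with untransfected knockout pairs, using rank-sum tests corrected for multiple comparisons.

**Question 3. How should she decide, and what remains uncertain?**

She advances if P–Q conducts while P–P and Q–Q stay at background, with uncertainty narrow enough to exclude consequential leakage. Unwanted coupling in mammalian cells calls for redesign.

She then compares physiology and behaviour in untreated, P–P, Q–Q and P–Q mice, expecting changes only with P–Q. Connected neurons in C. elegans, which lacks connexins, offer an intermediate test. Indirect readouts can miss weak coupling, so she should record from neighbouring Q-expressing neurons if that matters. These docking tests also leave coassembly with native Cx36 unresolved.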